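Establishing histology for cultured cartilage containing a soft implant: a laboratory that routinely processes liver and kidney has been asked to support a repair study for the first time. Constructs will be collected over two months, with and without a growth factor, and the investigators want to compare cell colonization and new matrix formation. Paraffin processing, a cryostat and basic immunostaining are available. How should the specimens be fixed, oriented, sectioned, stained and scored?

Use paraffin, provided a spare construct survives a trial run, since alcohol and xylene shrink or dissolve some implants. If it fails, infiltrate fixed specimens with 30% sucrose, then OCT overnight, and cryosection at 10 µm.

Fix in 10% neutral buffered formalin for 24 hours, keeping this identical at every harvest. Decalcify in EDTA only if bone is present. Bisect vertically through the implant center and embed cut face down, so sections show the articular surface and both interfaces. Surrounding the specimen with 2% agarose first helps retain the implant.

Process more slowly than liver, with about an hour or more per station. Cut 5 µm sections at three levels 200 µm apart. Cartilage lifts easily, so use charged slides and dry overnight at 37°C.

Stain with H&E for cells, safranin O/fast green for proteoglycan, and antibodies to collagens II and I to distinguish hyaline from fibrous matrix. Use pepsin or hyaluronidase retrieval, since boiling detaches sections. Store the blocks and stain all time points together, including day-zero cartilage and a cell-free implant, which may itself stain.

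Score blind, measuring cells per mm² of implant, penetration depth, percentage of matrix-positive area and percentage of interface in contact. Count surface cells separately from invading ones. In the same sections, grade the articular surface, even if matrix staining is strong (0 smooth, 1 thin surface layer lost, 2 moderate erosion, 3 complete surface loss). Erosion may release cells onto an unseeded implant, so a growth factor that protects the cartilage can lower colonization. This doesn't hold everywhere, so plot your counts against erosion to check. Average the levels for each construct, and compare treatments within each donor and time point.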